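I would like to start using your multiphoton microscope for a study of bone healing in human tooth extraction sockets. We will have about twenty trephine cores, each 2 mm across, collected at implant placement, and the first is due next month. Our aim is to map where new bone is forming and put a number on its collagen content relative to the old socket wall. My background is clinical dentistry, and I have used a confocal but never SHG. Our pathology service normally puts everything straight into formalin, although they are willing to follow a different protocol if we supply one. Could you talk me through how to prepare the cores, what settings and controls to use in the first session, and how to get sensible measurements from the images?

Formalin is fine for SHG, so your pathology service needs to change very little. Ask for 24 to 48 hours in 10% neutral buffered formalin, then decalcification in 10% EDTA at pH 7.4 for roughly two to four weeks, changed every two or three days. Specify no rapid acid decalcifier, which can damage collagen. Have the cores paraffin embedded and cut lengthwise at a consistent 5 to 10 µm, with unstained sections dewaxed and coverslipped for SHG and neighbours stained with H&E. Choose undecalcified resin embedding instead if you need to measure osteoid or tetracycline labels.

At surgery, ink the coronal end and record the trephine's position. A central core may contain no old socket wall, so check your planned path on the CBCT.

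Book training before the first core arrives, ideally with a practice piece of pig jaw. We'd start at 880 nm with a narrow 440 nm filter, a 20x objective of about NA 0.8, circular polarization and 10 to 20 mW at the sample. Tile the whole section at about 0.5 µm per pixel, collecting autofluorescence at 500 to 550 nm too. Avoid saturating the brightest bone or osteoid, then lock the settings. Image a blank area and the same tendon slide every session, and confirm once that the signal vanishes when you retune the laser by 40 nm.

In Fiji, outline new and old bone using the H&E, looking for woven texture, osteoblast rims and cement lines. Subtract background, apply one threshold rule, and measure new bone area, SHG-positive area fraction and the new-to-old intensity ratio. Average three levels per core and treat each patient as one replicate.

Report that ratio as relative SHG intensity, because brightness depends on fibril orientation and packing as well as amount, and woven bone can look dim despite plentiful collagen. If collagen content itself is your main endpoint, reserve adjacent sections for FTIR imaging.

If you choose thin undecalcified sections, deep osteoid on lamellar surfaces can outshine old bone despite having fewer fibrils, possibly because mineral dims the signal. Score it separately, locating it by overlaying the SHG on a backscattered electron mineral map of the same section.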